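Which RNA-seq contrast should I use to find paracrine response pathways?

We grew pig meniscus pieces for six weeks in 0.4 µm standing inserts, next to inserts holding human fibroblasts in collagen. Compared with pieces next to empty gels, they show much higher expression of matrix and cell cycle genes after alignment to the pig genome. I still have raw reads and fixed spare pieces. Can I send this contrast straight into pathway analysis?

First establish whose RNA you sequenced. Fibroblasts can get into an adjacent standing insert in some three weeks and coat the specimen, even with those membranes. Human reads from conserved genes can align to pig, so an incoming population could look like an induced matrix program.

Realign to a combined human and pig reference, and calculate each sample's human share of the reads that map unambiguously. Your unexposed meniscus gives the background, and source gel provides a positive control. Also stain the spare pieces for a human-specific marker, paying attention to their surfaces. Rinsing may have removed loose cells, so next time image before handling.

Report how many wells were positive out of the total. Then run the contrast on pig-specific reads, with and without those wells. Discarding human reads cannot undo the meniscus's response to being touched, so test filtered conditioned medium before calling the pathways contact-independent.

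Support for this kind of crossover is only qualitative, and other groups' experience is mixed. Your reads can help show whether it applies to you.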